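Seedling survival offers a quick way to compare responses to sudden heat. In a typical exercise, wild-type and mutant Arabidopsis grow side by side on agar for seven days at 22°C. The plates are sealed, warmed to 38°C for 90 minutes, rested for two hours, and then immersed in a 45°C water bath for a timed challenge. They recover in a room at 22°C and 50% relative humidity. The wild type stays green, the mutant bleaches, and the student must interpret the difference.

Injury after heating is normally attributed to temperature, a reading that can fail when dry air also strains the water supply. Potted Arabidopsis grown for weeks above about 32°C presents this difficulty, and at least 80% relative humidity is the starting recommendation for such work. These seedlings, however, were heated briefly inside sealed plates. Moist agar keeps the enclosed air close to saturation regardless of the room's humidity, so the ordinary interpretation is appropriate and no humidifier is needed.

Score survival after a fixed recovery period, such as seven days, counting seedlings that remain green and form new leaves. Divide survivors by the number treated for each genotype on each plate. Compare genotypes within plates, treat the plate as the replicate, and repeat on separate days. Confirm the bath temperature and check that both genotypes remain healthy on unheated plates.

Consistently lower mutant survival indicates reduced tolerance of this heat treatment. Report the conditioning and challenge temperatures with their durations, since surviving a short shock does not establish a limit for sustained growth.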